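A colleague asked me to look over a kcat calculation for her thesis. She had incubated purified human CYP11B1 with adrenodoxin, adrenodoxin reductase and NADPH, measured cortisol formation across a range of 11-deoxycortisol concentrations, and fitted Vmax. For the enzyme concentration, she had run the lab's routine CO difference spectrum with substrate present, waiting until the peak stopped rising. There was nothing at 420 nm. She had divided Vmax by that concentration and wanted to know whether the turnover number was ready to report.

My review was that the rates could stand, but the denominator needed measuring again. CYP11B1 is only partly reduced by dithionite, and saturating it with substrate does not cure this. Molecules left ferric give no CO signal, yet can still make cortisol when adrenodoxin supplies the electrons. Neither a plateau nor a missing 420 nm peak reveals them. If she had detected half the enzyme, her kcat would be twice the true value. The usual size of the error is unknown, so I recommended returning to the same stock as follows.

Make two dilutions near 1 µM in 50 mM potassium phosphate, pH 7.4, with 150 mM NaCl, 20% glycerol and 0.05% Tween 20. Work at room temperature in 1 cm cuvettes, taking absolute spectra against matched enzyme-free blanks at every stage. Expect an initial peak around 417.5 nm, and suspect a bound ligand if it is already around 392 nm.

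Bring one dilution to 400 µM 11-deoxycorticosterone using a concentrated DMSO stock. Once the peak sits near 392 nm and extra steroid has no effect, multiply A393 by the dilution factor and divide by 0.096 to obtain stock µM. If a low-spin shoulder persists, look for imidazole or another competitor first. This reading borrows a general P450 coefficient and may count inactive heme, so purity matters.

In the other, replace substrate with 5 mM Cymal-5, which allows the wild type to form the reduced CO complex fully. Add a few grains of fresh dithionite, save a scan, and bubble CO gently. When the 448 nm peak is highest, check that no ferric band survives at 392 nm and no P420 has appeared at 420 nm. Subtract the saved scan and calculate stock µM as (ΔA450 − ΔA490) × dilution factor / 0.091.

Compare the two, choosing the 393 nm result if incomplete reduction or growing P420 makes the CO result a lower bound. Then divide Vmax by the revised enzyme concentration in the incubations. Any repeat incubations should be free of Cymal-5, which may occupy the substrate site.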